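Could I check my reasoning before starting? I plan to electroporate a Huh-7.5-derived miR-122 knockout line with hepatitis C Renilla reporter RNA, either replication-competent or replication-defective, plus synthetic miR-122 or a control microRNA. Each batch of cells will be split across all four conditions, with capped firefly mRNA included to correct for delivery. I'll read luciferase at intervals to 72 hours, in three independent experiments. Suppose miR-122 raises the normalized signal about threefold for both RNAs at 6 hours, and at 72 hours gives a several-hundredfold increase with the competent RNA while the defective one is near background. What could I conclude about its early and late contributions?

You could conclude that miR-122 gives a modest early boost that doesn't require replication, and a much larger late benefit that does. At 6 hours the two RNAs respond equally, so that threefold gain comes from translation or stability of the input RNA, which luciferase alone won't separate. By 72 hours the defective RNA has faded to background, so the competent signal must depend on newly made genomes.

Might the knockout line have picked up other changes during selection? It might, but you're splitting each batch across all four conditions, so those changes are present with both microRNAs. They could influence overall permissiveness, but the difference you see comes from adding back miR-122, and that comparison stands.

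As for the size of the late effect, a threefold advantage can compound over successive rounds of copying, so several hundredfold needn't mean a separate action on RNA synthesis. I'd describe it as miR-122 increasing early expression from incoming RNA and strongly promoting its subsequent amplification. Your design supports that, so go ahead.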